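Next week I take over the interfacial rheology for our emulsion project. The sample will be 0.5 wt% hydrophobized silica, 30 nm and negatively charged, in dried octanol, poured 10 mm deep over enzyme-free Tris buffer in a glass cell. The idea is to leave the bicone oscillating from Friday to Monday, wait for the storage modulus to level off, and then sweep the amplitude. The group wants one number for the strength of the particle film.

Waiting for a plateau is the weak point. This silica settles despite the dried oil, so I should expect a cloudy interface by Saturday and a modulus still increasing on Sunday. Roughly a fifth of the particles can leave the bulk in a day, enough here for up to about 200 monolayers. Monday's sweep would probably be breaking up sediment.

I need a deadline before I book the instrument. I'll stand the dispersion for three days in dry octanol, in buffer-saturated octanol, and in dry octanol over Tris. All three go in glass with 10 mm of oil, since plastic tubes can miss the settling. I'll log haze and deposit and measure supernatant concentration, sampling closely on the first day. The earliest sign of loss or deposition under my run conditions sets the deadline.

I also need separate evidence of adsorption, so I'll compare pendant drop tension with a particle-free blank, using positive silica at neutral pH as a control.

The sweep moves ahead of the deadline. If adsorption is supported, the group gets a film strength. Otherwise I'll give them an apparent modulus with no film claim.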